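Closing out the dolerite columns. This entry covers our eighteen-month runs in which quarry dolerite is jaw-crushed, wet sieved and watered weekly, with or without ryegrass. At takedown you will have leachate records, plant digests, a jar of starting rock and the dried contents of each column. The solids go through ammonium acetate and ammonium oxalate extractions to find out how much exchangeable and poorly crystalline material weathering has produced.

Compare ryegrass columns with equally leached bare columns, and never report final minus starting yield as secondary material. Even rinsed starting rock can yield more than weathered rock, so that difference runs low and may be negative.

1. Extract all solids identically, so that yields are comparable. Moles equal (extract molarity − blank molarity) × extract litres × column dry mass / subsample dry mass.
2. List initial and final pools by reagent, because both include dissolved primary rock. Label the difference "net change in extractability".
3. Subtract the mean of replicated bare columns from the ryegrass mean. Their shared leaching time makes this a fair, though only relative, effect.
4. Give leachate export minus inputs plus plant uptake separately as minimum release, since adding a negative extraction difference would hide real dissolution.
5. Check for an early solute pulse. Loss of reactive crushed surfaces is only the inferred cause, and a pulse would be consistent with it.
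6. Inspect grains and compare extract ratios with primary minerals, because supersaturation cannot establish precipitation. Lacking such evidence, record formation as unresolved and final pools as upper bounds on recoverable secondary material.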